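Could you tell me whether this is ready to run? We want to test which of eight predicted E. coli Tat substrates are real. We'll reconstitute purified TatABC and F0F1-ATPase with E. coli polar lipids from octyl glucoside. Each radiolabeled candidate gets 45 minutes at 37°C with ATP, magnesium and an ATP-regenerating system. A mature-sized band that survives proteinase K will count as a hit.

Most people would worry about exhausting the ATP, but your regenerating system covers that. My concern is that you will be rejecting candidates on the word of a minimal mixture. Recognition often draws on contacts from molecules around the recognised players, and purification removes them. Synapse biochemists meet this with gephyrin, whose purified trimers won't stay bound to collybistin on a sizing column unless brain lipids are supplied, probably because gephyrin needs help making an additional contact with itself.

For Tat, the supporting molecule is MPIase, an inner-membrane glycolipid that appears to receive precursors before TatC inspects their signals. Your lipids won't supply enough, despite coming from E. coli, so you could discard all eight candidates, including the real ones.

The plan therefore needs two changes. First, add purified MPIase. You can keep the octyl glucoside, and switching to crude extract won't spare you this step. Prepare phospholipid liposomes with about 25% each of MPIase and dioleoylglycerol, and mix one part with four of proteoliposomes for a final 5% each. Freeze, thaw and sonicate three times, then extrude. Confirm that a known substrate is transported, using diacylglycerol-only fusions as the negative control.

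Second, change your definition of a hit. These vesicles may transport a protein without cleaving its signal, so count protected precursor too, provided that the protection disappears without TatABC.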